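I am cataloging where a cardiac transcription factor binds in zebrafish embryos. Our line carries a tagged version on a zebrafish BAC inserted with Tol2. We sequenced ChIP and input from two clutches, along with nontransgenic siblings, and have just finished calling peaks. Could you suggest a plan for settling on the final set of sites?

Start by mapping the BAC's ends and shelving every peak between them. Added copies align to that stretch and likely magnify background, so false calls can outlast input and sibling controls and recur in both clutches.

Find the motif using the rest of the genome's peaks. Accept a shelved site only on independent grounds, such as a distinct summit with a strong match that random, equal-width windows in the stretch rarely contain. List unsupported sites as unresolved, even at the factor's own gene, and publish the boundaries with your decisions.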